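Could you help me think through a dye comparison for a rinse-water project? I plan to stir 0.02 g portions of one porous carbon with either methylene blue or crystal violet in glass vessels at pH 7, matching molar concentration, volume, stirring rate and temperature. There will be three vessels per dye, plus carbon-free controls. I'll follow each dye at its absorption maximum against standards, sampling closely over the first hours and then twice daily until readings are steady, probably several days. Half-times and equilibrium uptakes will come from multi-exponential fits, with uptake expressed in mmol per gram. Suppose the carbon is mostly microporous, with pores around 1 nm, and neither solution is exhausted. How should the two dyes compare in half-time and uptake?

I'll follow the dye from solution to the final number. Both cations can stick to glass, and crystal violet can slowly fade to its colourless carbinol, either of which would count as uptake. At pH 7 these losses should be small, and the carbon-free controls measure them if they are clarified like the samples. I'd centrifuge, since filters retain dye, dilute to limit dimers, and account for the dye withdrawn.

Next the dye must enter the carbon. Methylene blue is flat and roughly 0.7 nm wide, while crystal violet is a propeller roughly 1.4 nm across. Could crystal violet be left entirely outside and reach a tiny plateau quickly? That needs nearly complete exclusion, whereas carbon usually has slit-like pores of varied width, so I expect slow, partial entry.

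Finally, the readings become a fit. Another equation could change the individual rate constants considerably, but with dense early sampling and a measured plateau, any good fit must give nearly the same uptake and halfway crossing.

So I expect methylene blue to have the shorter half-time and the higher equilibrium uptake in mmol per gram, because it diffuses more easily and reaches more of the pore surface.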